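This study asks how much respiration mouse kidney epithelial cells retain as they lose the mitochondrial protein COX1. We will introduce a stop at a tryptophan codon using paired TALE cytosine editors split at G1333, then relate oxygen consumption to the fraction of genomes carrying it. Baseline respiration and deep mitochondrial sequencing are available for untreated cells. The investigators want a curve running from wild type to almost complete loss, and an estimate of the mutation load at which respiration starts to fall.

The heteroplasmy that a G1333-split editor produces at a central cytosine depends on which TALE carries each deaminase half, because orientation influences which strand is edited. An arbitrary assignment could leave every culture below the threshold we want to estimate. We will therefore settle the editor before fitting any curve.

1. We will locate the target. COX1 has a light-strand coding sequence, and tryptophan stops arise by editing the noncoding strand. We need a heavy-strand cytosine that follows a thymine.

2. We will design two TALEs per flank, centring the target in spacers of 14–20 base pairs with few other editable cytosines.

3. We will attach G1333-C to the light-strand TALEs, opposite the target, and G1333-N to the heavy-strand TALEs. Each monomer will run from mitochondrial targeting signal through TALE and deaminase half to uracil glycosylase inhibitor.

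4. Since this default comes from only one mouse line, we will check it against the reciprocal in sorted cells at one week. All four pairings in the better orientation will undergo whole mitochondrial genome sequencing, with a penalty for off-target sites above 5% heteroplasmy.

5. We will calculate the mean non-target cytosine-to-thymine frequency in edited cells divided by that in untreated cells. Strong expression can raise it several-fold or more, and those extra mutations could be confused with the effect of losing COX1.

6. If the ratio is high, we will lower expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, a T2A linkage, or both, aiming for a ratio near one. Cloning both halves together may require bacterial DddIA. We will then recheck on-target editing.

7. We will sample after each round, allowing about four to approach homoplasmy. Oxygen consumption will be fitted against measured heteroplasmy to estimate where the decline begins, with the off-target ratio reported for every culture.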